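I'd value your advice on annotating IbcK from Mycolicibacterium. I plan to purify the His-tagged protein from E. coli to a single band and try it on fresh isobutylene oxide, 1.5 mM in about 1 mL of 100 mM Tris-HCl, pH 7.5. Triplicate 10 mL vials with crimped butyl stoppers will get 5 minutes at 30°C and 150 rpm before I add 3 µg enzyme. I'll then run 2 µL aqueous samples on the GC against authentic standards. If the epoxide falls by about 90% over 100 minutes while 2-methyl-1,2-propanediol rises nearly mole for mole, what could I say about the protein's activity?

You haven't listed an enzyme-free vial, so the first question is whether the epoxide could disappear by itself. A 90% fall in 100 minutes corresponds to a half-life of about 30 minutes if first order. Isobutylene oxide hydrolyses quickly in acid, but at pH 7.5 and 30°C its half-life should be roughly days, so background hydrolysis would contribute a few percent at most. Reaction with Tris would give an adduct, and escape into the headspace or stopper would give no product. Those routes may take a little, but neither can explain nearly mole-for-mole diol formation. Hydrolysis in the hot GC inlet would also appear from the first sample, so it could not generate your time course.

The other possibility is an E. coli contaminant. With only 3 µg of a single-band preparation, a 1% impurity would need an activity of roughly 450 µmol per minute per milligram on this substrate, which is implausible for a stray host protein.

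You could therefore say that IbcK is an epoxide hydrolase that converts isobutylene oxide to 2-methyl-1,2-propanediol without an added cofactor. About 1.35 µmol converted in 100 minutes gives an average of roughly 4.5 µmol per minute per milligram, and the initial rate is probably higher because the substrate becomes depleted. I would include a buffer-only vial to refine that figure, though I wouldn't expect it to change the annotation. Whether this is the enzyme's preferred substrate or its role in Mycolicibacterium would need separate evidence.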